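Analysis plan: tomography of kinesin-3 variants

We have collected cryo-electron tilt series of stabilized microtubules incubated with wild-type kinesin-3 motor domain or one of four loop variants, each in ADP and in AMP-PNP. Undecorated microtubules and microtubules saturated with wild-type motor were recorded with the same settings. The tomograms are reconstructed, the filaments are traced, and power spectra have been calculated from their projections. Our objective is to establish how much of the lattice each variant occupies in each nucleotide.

The primary outcome will be integrated motor density in real-space averages. The 80 Å layer line is unsuitable because it depends on order as well as occupancy. Its intensity follows roughly f² × exp(−4π²σ²/80²), with f the occupancy and σ the root-mean-square axial displacement in ångströms. A variant that fills the lattice but moves by 15 Å would therefore be reported as filling half.

Inspection. We will note shaggy coats, which suggest mobile bound heads. Damaged filaments will be excluded and their frequency reported.

Averaging. Subtomograms will be aligned and summed regardless of how decorated they appear. Samples and controls will be matched for protofilament number, defocus and orientation relative to the missing wedge.

Coverage. Each sum will be averaged along its axis and scaled to the tubulin wall. We will integrate the outer density, M, across a band broad enough to contain smeared heads, then calculate C = (M − M_bare)/(M_saturated − M_bare). Peak height and periodic contrast will not be used, since motion lowers both.

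Order. Summed power spectra will be compared with the controls at 80 Å as a separate outcome. Dividing by the 40 Å line would not turn this into a coverage measure.

Classification. The cutoff will come from the spread of C among saturated replicates, with uncertainty bootstrapped over tomograms. High density with a strong line will count as ordered decoration, and high density with a weak line as disordered decoration. Both pass, although the latter may reconstruct poorly. Only samples with low density will be considered for rejection.

Confirmation. Discordant samples and doubtful rejections, including those in ADP, will undergo co-sedimentation in the imaging buffer and nucleotide, alongside a control lacking microtubules.

Limitations. Experimental support for this approach is slight and qualitative. C and its cutoff must be validated against our controls, and extremely mobile heads could escape the averages.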